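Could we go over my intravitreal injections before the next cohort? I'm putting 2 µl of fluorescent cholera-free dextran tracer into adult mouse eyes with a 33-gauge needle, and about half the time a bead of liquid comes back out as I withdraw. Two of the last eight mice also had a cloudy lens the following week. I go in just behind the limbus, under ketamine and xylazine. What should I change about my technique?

Cut the volume to 1 µl or less, concentrating the tracer if necessary. A mouse vitreous holds only about 5 µl, so 2 µl raises the pressure enough to force liquid back out. Inject over 20 to 30 seconds, wait another 30 to 60, and withdraw slowly. If it still leaks, try 0.5 µl through a pulled glass pipette.

The cloudy lenses are most likely needle nicks, as the lens fills much of the eye. Dilate with tropicamide, apply topical anaesthetic, and enter about 0.5 to 1 mm behind the limbus, angled roughly 45 degrees towards the back of the eye. Advance only about 1 mm, watching the tip through the pupil. A tubing sleeve on the needle makes a handy depth stop.

Ketamine and xylazine can also cloud the lens, but this usually affects both eyes and clears within hours. Use lubricating gel on both eyes and keep the mouse warm. Opacity a week later in just the injected eye points to injury, while redness or hazy vitreous suggests infection and needs your vet.

Before the cohort, practise with dye on a few cadaver eyes and open them to inspect the lens. Then record reflux for every injection and plan to exclude damaged lenses, since lens injury causes inflammation and alters ganglion cell survival.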